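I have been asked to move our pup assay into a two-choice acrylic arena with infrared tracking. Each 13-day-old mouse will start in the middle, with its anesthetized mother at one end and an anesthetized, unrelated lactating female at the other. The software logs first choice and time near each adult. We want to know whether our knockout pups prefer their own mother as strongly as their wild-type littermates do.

A choice gets logged only when a pup walks somewhere. On entirely clean bedding, most pups this age may freeze despite their mother's scent, probably because the surroundings are unfamiliar, and I could misread that as indifference. I will therefore mix 30 cc of the litter's own soiled bedding into every 100 cc of clean corncob, spread it evenly so neither end is favored, and replace it for each pup. That ratio is only a starting point, so I will first check that untreated pups move in this arena.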